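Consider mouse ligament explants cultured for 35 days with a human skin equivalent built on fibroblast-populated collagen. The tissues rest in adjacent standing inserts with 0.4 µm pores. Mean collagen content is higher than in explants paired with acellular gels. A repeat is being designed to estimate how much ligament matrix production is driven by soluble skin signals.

Begin with everything that could contribute to the difference from controls:

Δ = P + T + M.

Here P is the ligament's response to soluble signals, T is its further response to skin cells touching it, and M is collagen deposited by those cells. Reading Δ as P requires T and M to vanish. Pore size cannot guarantee that, because fibroblasts may appear in the next insert after about three weeks and embed a specimen that remains viable.

One measurement cannot determine three unknowns, which leads to the following procedure.

1. Both T and M require source cells at the ligament, so the essential measurement is cell identity. Choose a human-specific marker at the outset. Dyes would dilute, and both tissues yield spindle cells that make collagen I.

2. Arrival can also be detected without a ligament. Alongside acellular controls, pair skin with vacant inserts. Cells there establish crossover, but their absence leaves attraction by ligament possible.

3. Neither term can precede arrival. Survey floors, walls and explants weekly, or fix spares at two and three weeks, and note when the benefit starts.

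4. Handling can remove evidence. Image before lifting or washing, and stain nuclei on the floor and both membrane surfaces. Then test each ligament and its coating for the marker, with skin as positive and unexposed ligament as negative.

5. Report marker-positive wells divided by wells examined. Calculate Δ for all wells and again for those verified as separate, since only the latter can approximate P. If cells crossed, try suspended inserts or plate changes at feeding, and verify again.

6. Filtered conditioned medium makes T = M = 0 by design. A gain then supports P, though no gain could mean short-lived factors or two-way signaling.

This reasoning has not been validated, and the sizes of T and M are unknown. Laboratories differ on whether crossover occurs, so check locally. Otherwise, report Δ as a co-culture effect that may include contact.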